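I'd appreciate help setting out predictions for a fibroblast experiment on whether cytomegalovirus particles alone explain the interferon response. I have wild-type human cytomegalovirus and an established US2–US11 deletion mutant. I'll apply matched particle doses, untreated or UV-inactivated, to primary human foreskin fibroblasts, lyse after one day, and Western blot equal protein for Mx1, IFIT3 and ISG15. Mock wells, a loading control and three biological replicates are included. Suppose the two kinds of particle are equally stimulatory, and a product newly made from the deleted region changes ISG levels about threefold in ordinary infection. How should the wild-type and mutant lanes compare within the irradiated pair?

Let's separate what the particles bring in from what the cell makes afterwards. We have equal doses of equally stimulatory particles, so the threefold difference needs new expression from US2–US11. The question is whether any of that survives irradiation.

Here we should compare target sizes. The genome is about 235 kb, while one of these genes is roughly 1 kb, so a dose that barely abolishes plaques could leave many copies readable. With 20 lesions per genome, for example, about 90% of such genes would escape. But a typical inactivating exposure, roughly 0.1 J/cm² or more at 254 nm in a thin layer, should give on the order of one to several lesions per kilobase. Most of the region also depends on immediate-early proteins, whose longer transcription units are easier to hit. If expression fell to 5% and the effect scaled proportionally, threefold would shrink to roughly 1.1-fold, which we would not resolve by Western blot. A substantial gap would need considerable under-irradiation, which absence of IE1 in the UV lanes would argue against.

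Next we can set induction against harvest time. Particle sensing and interferon release take a few hours, leaving most of the day for Mx1, IFIT3 and ISG15 to accumulate. Irradiated virus also cannot make new interferon antagonists, so its response may be strong enough to approach a plateau. That could hide a small difference, but it would not create one, and we expect none from these particles anyway.

So we predict approximately equal wild-type and mutant bands within the irradiated pair for all three proteins, with both above mock and quite possibly above untreated wild type. The roughly threefold difference should appear only in the untreated pair. Together, those results would mean that particles suffice to trigger the response, while a newly made product of the region adjusts its size.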